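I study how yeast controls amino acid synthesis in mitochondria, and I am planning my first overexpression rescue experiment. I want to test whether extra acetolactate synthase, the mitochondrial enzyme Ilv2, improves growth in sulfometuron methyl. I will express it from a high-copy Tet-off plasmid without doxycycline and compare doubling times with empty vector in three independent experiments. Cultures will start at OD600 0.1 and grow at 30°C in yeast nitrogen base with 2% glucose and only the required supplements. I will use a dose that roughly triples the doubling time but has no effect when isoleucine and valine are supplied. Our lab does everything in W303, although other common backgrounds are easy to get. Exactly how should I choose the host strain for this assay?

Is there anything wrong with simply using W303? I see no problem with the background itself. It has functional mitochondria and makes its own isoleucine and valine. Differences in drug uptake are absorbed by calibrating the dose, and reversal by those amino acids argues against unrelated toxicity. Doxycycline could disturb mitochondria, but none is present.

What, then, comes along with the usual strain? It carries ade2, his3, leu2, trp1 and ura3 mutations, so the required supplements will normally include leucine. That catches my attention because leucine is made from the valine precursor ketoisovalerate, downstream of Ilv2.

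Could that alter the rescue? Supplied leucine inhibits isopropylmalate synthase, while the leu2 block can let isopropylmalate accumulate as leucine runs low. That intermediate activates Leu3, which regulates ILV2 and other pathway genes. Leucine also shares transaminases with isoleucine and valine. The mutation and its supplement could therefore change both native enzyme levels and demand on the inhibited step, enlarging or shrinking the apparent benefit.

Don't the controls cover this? For the question I am asking, they do. Both transformants have the same leu2 allele and receive the same leucine, so a difference between them comes from the added ILV2. The plasmid copy is driven by a Tet-off promoter and does not need Leu3. Nor can leucine stand in for isoleucine and valine, so the supplement does not bypass the enzyme.

Is there still a reason to expect rescue to be hidden? I cannot find one. In this very medium the drug triples the doubling time, and supplying the two amino acids removes the effect. However the native gene is regulated, the inhibited pathway is limiting growth, and raising the amount of the drug's target should relieve that limit.

So I would keep standard W303 and run the experiment as planned, with a vector whose marker it can select. My one precaution is to measure both transformants without drug too, in case high expression has a cost of its own. I am confident in the host and expect a shorter doubling time with extra Ilv2, even if recovery is only partial.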